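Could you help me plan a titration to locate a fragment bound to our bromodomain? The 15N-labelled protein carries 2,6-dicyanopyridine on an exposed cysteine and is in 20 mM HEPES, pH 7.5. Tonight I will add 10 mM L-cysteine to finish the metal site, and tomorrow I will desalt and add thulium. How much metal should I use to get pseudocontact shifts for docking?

Aim for about 0.6 ions per tag, but change tonight's reaction first, because it is unlikely to build the site your docking depends on. Both nitriles must condense with cysteine. This is much slower than related cyanopyridine ligations, and dilute cysteine in salt-free buffer can leave both untouched by morning.

Incubate 50 µM conjugate with **0.5 M cysteine and 300 mM NaCl** in 50 mM Tris-HCl and 10 mM TCEP, adjusted to pH 7.5, for 30 minutes at 25 °C. You need both changes, since adding salt alone tends to give just one addition.

Confirm that the intact mass is 208 Da above that of your present conjugate. A gain of 104 Da means the site is half built. Exchange into low-salt NMR buffer only once conversion is complete.

When you measure concentration at 280 nm, add 6850 M⁻¹ cm⁻¹ to the protein's extinction coefficient for the tag. Otherwise you will overestimate the protein and overdose the thulium, which can broaden signals and cause precipitation. Then titrate, and measure your shifts against a matching diamagnetic sample.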